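Does finding little inside a compartment mean that little went in? A tagged protein sent into plant peroxisomes can be barely detectable there, even though its RNA cargo arrives efficiently. Import seems to have failed, but possibly the tag hastens the protein's destruction or export.

Bacteria counted inside macrophages can mislead too. The assay uses an antibiotic to kill everything outside, so an isolate that frequently exits alive leaves few colonies and appears to have been destroyed by its hosts.

In both, unmeasured departures can distort the contents.

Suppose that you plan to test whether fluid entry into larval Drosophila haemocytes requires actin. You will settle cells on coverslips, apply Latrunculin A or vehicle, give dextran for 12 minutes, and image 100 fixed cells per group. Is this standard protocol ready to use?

It needs changing. Endosomes are the compartment, and expelled dextran is the departure. Unlike the tag, though, this drug may reduce losses, making weak entry look healthy. It does so in S2R+ cells, which normally discharge about 40% within five minutes: uptake falls by over half at one minute, yet later catches up. Check whether haemocytes behave likewise.

1. Pulse for one minute with 1–2 mg/mL dextran, timing each coverslip.
2. Add 3-, 5- and 10-minute pulses, holding total drug exposure at 30 minutes.
3. Preload untreated cells for two hours, wash, and track release in drug or vehicle over five minutes before interpreting any null.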